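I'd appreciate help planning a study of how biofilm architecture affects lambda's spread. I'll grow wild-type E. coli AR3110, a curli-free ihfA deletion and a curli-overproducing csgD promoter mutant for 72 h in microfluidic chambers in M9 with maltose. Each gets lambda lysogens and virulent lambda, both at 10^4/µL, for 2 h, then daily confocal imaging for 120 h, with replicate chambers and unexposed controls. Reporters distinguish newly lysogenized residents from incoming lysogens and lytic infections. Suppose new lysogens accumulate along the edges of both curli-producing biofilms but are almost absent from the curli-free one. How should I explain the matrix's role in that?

Let's start with what this comparison relies on: each strain must be equally able to become a lysogen once lambda reaches it. Our curli-free strain fails that requirement. The ihfA gene encodes a subunit of integration host factor, which lambda integrase needs to insert the prophage into the chromosome. Phage can still enter these cells, but stable lysogeny drops by orders of magnitude. We would therefore expect almost no new lysogens even in a shaken flask, which is enough to explain the whole contrast.

We might also suspect that, without curli, virulent phage kills the residents or incoming lysogens wash away. Either could contribute, but we cannot see its contribution when integration is already blocked.

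So we cannot conclude that curli promotes lysogeny. The edge pattern in the two producers fits limited phage penetration, although faster growth at the edges could also contribute. To test the matrix, we should replace the ihfA mutant with a csgBA deletion, which removes the fibre subunits and leaves integration intact, and confirm similar adsorption and lysogenization in dispersed cultures of all three strains. If new lysogens remain scarce in that curli-free biofilm, we then have evidence for a matrix effect.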